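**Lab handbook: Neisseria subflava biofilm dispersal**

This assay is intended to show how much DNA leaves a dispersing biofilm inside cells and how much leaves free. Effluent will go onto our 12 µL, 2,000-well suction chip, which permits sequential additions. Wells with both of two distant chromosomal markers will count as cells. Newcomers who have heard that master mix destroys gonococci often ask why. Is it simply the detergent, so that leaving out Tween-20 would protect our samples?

**Put the cells into the wells before they touch any PCR reagent.** These reagents lyse N. gonorrhoeae, and N. subflava may share the weakness. Their alkaline pH is a plausible explanation, though short of a demonstrated one, so omitting Tween-20 is no assurance of safety. Loading cells first does not depend on identifying the culprit. Premixing, however hurried, gives cells time in the reagents, and any DNA spilled then could be mistaken for DNA released by the biofilm.

1. **Dilute the effluent in fresh medium to about 100 colony-forming units per µL.** Most occupied wells will then hold one cell. Check for clumps under the microscope, since each would count only once.
2. **Load 2.5 µL of suspension by itself.** This places the cells while they are still in medium.
3. **Load 8 µL of PCR mix.** Use 5 µL of 2x master mix plus primers, probes, BSA, Tween-20 and extra polymerase. Cells now meet the reagents where they will be counted.
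4. **Seal with oil immediately.** This confines released DNA to its well.
5. **Cycle, opening with 10 minutes at 95°C.** Heating makes the template in remaining cells accessible.
6. **Run supernatant from each sample, prepared at 1,000 × g for 15 minutes.** This shows how free DNA scores. It should give few double positives if the markers are distinguishing cells properly.
7. **Before the first series, split one culture between this procedure and rapid premixing, in replicate at equal input.** The recipe comes from cultured gonococci, and even for them a brief premix may be just as accurate. A drop in double positives or a rise in single positives with premixing indicates that it skews our assay.

Keep the Tween-20, and load all dispersal samples in the order cells, mix, oil.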